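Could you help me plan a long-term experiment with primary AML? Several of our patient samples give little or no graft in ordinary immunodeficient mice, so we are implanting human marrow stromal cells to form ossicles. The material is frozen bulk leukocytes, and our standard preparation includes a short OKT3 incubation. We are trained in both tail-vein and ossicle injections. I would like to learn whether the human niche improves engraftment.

Bulk AML samples carry the patient's T cells, and how well OKT3 restrains them can depend on where you inject. Placed straight into an ossicle or bone, they may expand and cause graft-versus-host disease before the leukemia appears. One untested explanation is that antibody-coated cells are cleared more readily from blood.

Use the tail vein. You give up little, because AML reaches established ossicles about as well that way without irradiation.

1. Allow the ossicles 4–8 weeks to form.
2. Add 1 µg OKT3 per million leukocytes for 15–30 minutes, and do not wash.
3. Give 0.4–1.0 million cells intravenously, including to mice without ossicles so that you can measure the niche's benefit.
4. Monitor health regularly and blood monthly. Score engraftment at 1% or more human CD45-positive cells bearing CD33, CD34 or CD14.
5. Harvest around week 30, or at humane endpoints, keeping ossicles and marrow separate. Confirm mutations in sorted blasts.

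Support for this is slim and not all labs agree, so test it by scoring CD3-positive cells separately at every bleed.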